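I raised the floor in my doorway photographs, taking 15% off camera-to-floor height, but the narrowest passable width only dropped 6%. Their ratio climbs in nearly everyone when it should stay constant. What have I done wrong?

Possibly just the denominator. Your 11% rise assumes people locate their eye level at camera height. Perceived eye level can lie elsewhere and follow the floor upwards, so their subjective eye height may have fallen less than 15%.

Have each person set a horizontal line to eye level in each photograph six to ten times, alternating top and bottom starts. Divide critical width by the mean height above that doorway's base, in matching units. Report both ratios with confidence intervals, since this may not explain everything.

If the subjective ratio also climbs, consider:

1. Familiar sizes are competing. Door frames, handles and tiles reveal the true scale, so try plain panels extending beyond the picture.
2. People notice the raised floor and partly discount it. Hide its edges and use monocular viewing through an aperture, with the eye level with the pictured horizon.
3. A fixed set of widths pulls thresholds towards its middle. Use interleaved staircases instead.

Retest five or six people with original and plain doorways, asking about the floor afterwards. A larger shift with plain doorways implicates familiar size. If the shift stays partial against subjective eye height, report it as that cue's weight.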